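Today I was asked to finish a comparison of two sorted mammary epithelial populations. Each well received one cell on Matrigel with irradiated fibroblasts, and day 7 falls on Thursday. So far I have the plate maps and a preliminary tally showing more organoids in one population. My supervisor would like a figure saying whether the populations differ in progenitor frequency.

The natural first move is to divide organoids by wells seeded and test the difference. That would mix up how often cells found clones with how large the clones get. A population making small clones leaves productive wells looking vacant, and for luminal progenitors I could miss about half. More plates or a common size cutoff would preserve that error. What matters most is that I assay the vacant-looking wells as well.

On Thursday I will note visible structures and keep the cultures alive. I will harvest each well on its own with 5 mg/ml dispase for 60–90 minutes at 37°C, follow with 0.25% trypsin/EDTA for 3–4 minutes, and pipette the cells apart.

Each harvest then goes into adherent culture with irradiated fibroblasts and mammary colony medium containing serum and EGF. I need 5% oxygen and 10 µM Y-27632, or I will underdetect basal colony-forming cells. Small and invisible clones go in whole, while big ones get a recorded dilution.

After 6–7 days I will count epithelial colonies and call any well that produced one positive. My figure needs two panels. One will show frequency, which is positive wells over assayed wells. The other will show output per clone, which is colonies over fraction plated, as distributions with medians.

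If there are too many wells, I can randomly sample both kinds and use v × a + (1 − v) × b. Here v is the visible fraction, and a and b are the positive proportions among visible and vacant-looking wells.

I will tabulate appearance against replating for each population, since the twofold estimate has too narrow a basis to borrow. I will also repeat the calculation requiring several colonies, because an undivided founder could give one. Culture may activate latent potential, so any statement about pre-existing activity needs an assay of freshly sorted cells, and stem cell claims need transplants.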